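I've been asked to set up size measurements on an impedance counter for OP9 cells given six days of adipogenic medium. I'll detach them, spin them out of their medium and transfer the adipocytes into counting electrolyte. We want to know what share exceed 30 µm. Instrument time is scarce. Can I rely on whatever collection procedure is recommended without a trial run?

I can rely on needing the pellet. Six-day OP9 adipocytes sink, large ones included, so skimming as I would for fat tissue would lose them. I can't assume the pellet holds every one, since the evidence is qualitative and some other cultures float. That part needs a small test spin. I'll inspect the top, liquid and bottom for nucleated, lipid-rich cells, comparing numbers and diameters with mixed, unspun suspension. Then I'll take the pellet to the counter, along with any floating adipocytes, collected and washed.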